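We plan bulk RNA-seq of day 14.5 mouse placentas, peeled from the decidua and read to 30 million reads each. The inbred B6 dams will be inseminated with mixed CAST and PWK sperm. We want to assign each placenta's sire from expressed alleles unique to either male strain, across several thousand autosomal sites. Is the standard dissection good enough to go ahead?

You are treating a lump of tissue as one individual, although anything attached will be sequenced with it. That misleads when the attached material can supply the signal being scored. In imprinting work it can: maternal cells adjoining trophoblast probably leave some genes looking maternally expressed even after correction against whole decidua.

Those cells may well enter your samples too, but all their reads will be B6. Your decision rests on CAST-specific versus PWK-specific alleles, and the dam carries neither. A raised maternal share cannot turn one sire's alleles into the other's. Dissect as usual and assign the sires as planned.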